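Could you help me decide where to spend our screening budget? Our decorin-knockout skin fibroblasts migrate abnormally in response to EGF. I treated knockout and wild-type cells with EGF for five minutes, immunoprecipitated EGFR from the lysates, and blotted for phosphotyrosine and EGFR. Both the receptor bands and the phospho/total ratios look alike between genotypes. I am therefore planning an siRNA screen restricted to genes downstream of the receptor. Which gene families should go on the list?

Hold the order until you have measured surface EGFR. Losing a matrix protein can change the surface pool while leaving the total intact. Your precipitate includes internal receptor that EGF never reached, so fewer exposed receptors, each more strongly activated, could give a normal ratio.

1. Repeat the stimulation and calculate R, phosphotyrosine over precipitated EGFR, minus the vehicle value.
2. Label parallel, unstimulated dishes with membrane-impermeable biotin. EGF drives internalization, so treated dishes would misrepresent the starting pool.
3. Quench, lyse and capture on streptavidin. Calculate S, captured EGFR over a surface control that is stable across genotypes. Measure total EGFR, T, in the input.
4. Scale each value to wild type and calculate R × T/S per replicate. Report this index of phosphorylation per surface receptor beside R and S.

If S and the index both match wild type, your downstream list is reasonable. If they shift, include trafficking genes and receptor regulators such as phosphatases, and test whether restoring decorin reverses both changes. Evidence for such masking comes from one other receptor in culture, so let your own surface blot decide.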